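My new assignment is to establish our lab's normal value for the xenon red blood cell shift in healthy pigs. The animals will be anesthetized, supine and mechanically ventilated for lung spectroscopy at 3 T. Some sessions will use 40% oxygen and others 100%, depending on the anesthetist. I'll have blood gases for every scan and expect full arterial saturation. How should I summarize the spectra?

I should report a separate normal for each oxygen setting. The shift sits about 2 ppm lower on 100% than on 40%, even with saturated arterial blood, so a pooled mean would partly reflect the anesthetists' preferences. The human blood curve can't correct this, because it runs the opposite way. Nobody has established why.

I'll check reversibility by going from 40% to 100% and back, confirming that arterial oxygen pressure returns. If the shift returns too, I'll calibrate it against pressure in our pigs. Future comparisons will use matched oxygen.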